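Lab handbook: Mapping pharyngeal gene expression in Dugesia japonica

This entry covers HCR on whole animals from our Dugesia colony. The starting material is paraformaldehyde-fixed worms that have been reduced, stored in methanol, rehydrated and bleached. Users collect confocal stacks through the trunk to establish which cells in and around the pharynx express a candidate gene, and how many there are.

Each bright cell in a stack marks a place that probes and hairpins reached and where enough amplified signal remained. Buried cells therefore need both access and brightness.

1. Soak bleached worms in DEEP-Clear S1 for 30 minutes at 37°C, then wash in SSCT (5× SSC, 0.1% Triton X-100). This matters most because it improves both requirements. Proteinase K chiefly improves access and offers nothing extra alongside S1.
2. Prehybridize for 30 minutes and hybridize with 10 nM probes for two hours, both at 37°C. Overnight incubation is unnecessary.
3. Give four 30-minute washes in HCR wash buffer at about 23°C. Expect around three times the signal left by 37°C washes. Stringency falls, so include biological-negative and no-probe controls.
4. Rinse, equilibrate and amplify overnight at room temperature with 60 nM of each hairpin, then wash and post-fix.
5. Mount in ProLong Glass to limit drift. Scale S4 eliminates the signal.
6. Inspect individual deep planes, because projections conceal dim interiors. This guidance comes from small Schmidtea, so run digested and untreated Dugesia alongside your first batch.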